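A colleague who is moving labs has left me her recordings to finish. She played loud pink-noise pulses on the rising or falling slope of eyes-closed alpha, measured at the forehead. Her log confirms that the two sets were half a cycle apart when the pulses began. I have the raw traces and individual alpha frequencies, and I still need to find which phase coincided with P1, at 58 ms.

Her good onset phases will not protect me. Zero-phase filtering could still squeeze the conditions to within a few tens of degrees at P1, probably by dragging later evoked activity backward. That would be no evidence that she missed.

So I will cut each raw trace at 58 ms, Fourier transform it, zero the negative frequencies and double the positive ones. Then I will multiply by a causal band-pass's complex response, spanning individual alpha ±25%, invert, and keep the final angle. I expect near opposition, although filter lag means this cannot prove alpha continued unchanged.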